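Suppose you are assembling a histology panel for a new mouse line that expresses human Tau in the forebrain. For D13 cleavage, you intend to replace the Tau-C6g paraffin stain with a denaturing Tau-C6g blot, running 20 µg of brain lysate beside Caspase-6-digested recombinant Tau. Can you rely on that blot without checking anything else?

**Will it detect the digested standard?**
Yes. Tau-C6g recognises Caspase-6-digested recombinant Tau on denaturing blots.

**Does that make it dependable for brain?**
No. Detection there has not been established, so an absent band settles nothing. Judge any matching band against wild-type lysate and undigested Tau.

**Could staining resolve a negative blot?**
Only with controls, because Tau-C6g stains even wild-type mouse sections. Those must be blank, and preadsorption must remove the signal with digested Tau but not with undigested Tau. Otherwise, list this line's D13 cleavage as undetermined.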